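A treatment can alter a measuring tool as well as its target. A dye attached to an ion pump reports the pump's shape, but aluminum fluoride, added to trap one shape, strongly dims the dye, possibly by reacting with it. The dimming looks like a new conformation.

Likewise, destroying certain gene-activating cofactors can raise production of an introduced protein. The surplus may conceal weaker binding to chromosomes, making the cofactors seem unnecessary. In both cases, something assumed constant responds to the treatment.

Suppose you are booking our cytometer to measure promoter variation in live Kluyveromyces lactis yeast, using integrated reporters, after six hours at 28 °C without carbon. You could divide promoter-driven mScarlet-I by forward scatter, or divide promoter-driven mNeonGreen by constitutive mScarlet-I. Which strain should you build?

The assumed constant here is brightness per molecule, and a drastic change of medium could shift it independently of expression. In Saccharomyces cerevisiae, glucose withdrawal strongly acidifies a subset of cells. mNeonGreen dims, probably from the acidity, while mScarlet-I holds up despite a similar commonly quoted pKa. The ratio then suggests a low-expression population that needn't exist. In your species this is only a suspicion, but unlike excess protein, it couldn't be corrected by adjusting a culture's inducer dose.

We recommend mScarlet-I height divided by forward-scatter height, with doublets and budding cells excluded. First put constitutive controls for each colour through your six-hour shift. Red should correlate with scatter and give one peak after division. If constitutive green splits, the two-colour design is unsafe. Validate the red sensor with a known stimulus before collecting data.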